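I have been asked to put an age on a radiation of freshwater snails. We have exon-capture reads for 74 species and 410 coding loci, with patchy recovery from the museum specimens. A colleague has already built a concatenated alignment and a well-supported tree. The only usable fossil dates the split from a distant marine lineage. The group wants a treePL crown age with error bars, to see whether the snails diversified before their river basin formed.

My first thought is to date the bootstrap trees, but they all inherit one assembly, alignment and filter. Resampling genes would have the same weakness.

With depths in substitutions per site, crown age ≈ calibration age × crown depth / calibrated node depth. Anything that stretches the marine branches or distorts the museum samples can move my answer by tens of percent while leaving relationships intact. I therefore need to rebuild the matrix several ways and date each one.

1. I will reproduce my colleague's pipeline, then align the same loci and samples with a codon-aware method.
2. I will filter both alignments to samples with at least 15%, 50% and 80% of genes, adjusting for recovery and keeping the taxa that define the crown and fossil nodes.
3. Each of the six matrices gets new branch lengths, its own smoothing cross-validation and dated bootstraps, under an identical calibration.
4. Any mitochondrial genes will be dated separately, and cautiously if recovery is poor.
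5. Where intervals fail to overlap, I will compare depth ratios, inspect the marine sequences and long tips, and change one step at a time. I will repeat on shared taxa, since filtering also alters sampling.
6. I will vary the fossil age and clock model for the preferred, youngest and oldest versions.
7. I will tabulate all ages and intervals, choose my preferred one on data quality, and lead with the spread, labelled as a sensitivity range rather than a 95% interval.

The evidence for such large shifts is narrow, so only these runs can tell me their size and direction in snails. If the range straddles the basin's age, I must tell the group that we cannot say which came first.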